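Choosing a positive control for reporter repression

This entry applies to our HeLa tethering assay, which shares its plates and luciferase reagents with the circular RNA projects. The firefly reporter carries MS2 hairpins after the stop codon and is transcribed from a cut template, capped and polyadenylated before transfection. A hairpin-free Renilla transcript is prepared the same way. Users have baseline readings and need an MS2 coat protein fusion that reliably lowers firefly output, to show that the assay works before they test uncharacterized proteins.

This reporter is linear and has a poly(A) tail, so the usual choice of a deadenylase is sound. Matching enzymes to substrates causes trouble with circles, where it wrongly excludes strong tethered repressors such as CNOT7 and DCP1A for lack of ends. Here the ends are present, and that reasoning leads straight to an established control.

1. Use CNOT7 fused to coat protein, because recruiting it promotes tail shortening and represses ordinary mRNAs.
2. Cotransfect its mRNA with both reporters, keeping total RNA constant so that delivery is comparable.
3. Include Flag-tagged coat protein as the baseline, because hairpin binding alone may affect expression. Inactive CNOT7 is unsuitable, as it can still repress through its partners.
4. Read while baseline signals are strong, usually within a day, since linear reporters fade quickly.
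5. Divide firefly/Renilla with CNOT7 by the baseline ratio. A reproducible value well below one shows that repression is detectable.
6. Confirm that raw Renilla is steady and a hairpin-free firefly reporter is unaffected, to exclude general effects. Then proceed to the unknown proteins.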